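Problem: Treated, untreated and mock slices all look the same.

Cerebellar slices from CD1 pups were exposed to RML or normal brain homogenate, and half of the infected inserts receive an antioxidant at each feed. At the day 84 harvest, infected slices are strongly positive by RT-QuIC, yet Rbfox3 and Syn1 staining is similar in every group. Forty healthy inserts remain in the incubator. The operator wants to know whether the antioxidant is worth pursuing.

Keep the remaining inserts going to day 168, and reserve most of them for days 140 and 168. Matching groups are normal on days 84–112. RML in wild-type slices runs at about the speed it does in the animal, so prion load tops out at roughly 11 weeks and neurons and synapses are not measurably depleted until roughly 20. The antioxidant has probably had nothing detectable to prevent yet.

1. Reset the calendar to match neuronal loss in CD1 mice with RML. The full series is days 28, 56, 84, 112, 140 and 168, with the last as the primary comparison. Doubling a six-week protocol for overexpressing tissue does not allow enough time.

2. Restock. At three 1 mL feeds weekly, the remaining 12 weeks take 36 mL per insert, out of 72 mL for a whole run, before overage. Good cultures survive 24 weeks, but start a backup batch in case these decline.

3. Estimate the plateau from untreated infected harvests. Fit log10 seeding activity against time t as y = M/(1 + exp(−k(t − h))), with maximum M, rate constant k and midpoint h. Calculate h + ln(19)/k, the time to 95% of M, then tentatively add nine to ten weeks for degeneration. Refit as harvests accumulate, and compare with protease-resistant prion protein, which can behave differently late on.

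4. Quantify Rbfox3 and Syn1 area in granule layer confocal projections, using the mean of three fields for each slice. Do not wait for Gfap or Iba1 to warn you, because culturing may already have activated the glia.

5. Assess the antioxidant once untreated infected slices show less signal than equally old mocks. If they never do, record the run as inconclusive.

These dates have little replication behind them and could miss mild early loss. Bring them forward only after your own pilot shows it, and do not apply them to other genotypes, strains, regions or species.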